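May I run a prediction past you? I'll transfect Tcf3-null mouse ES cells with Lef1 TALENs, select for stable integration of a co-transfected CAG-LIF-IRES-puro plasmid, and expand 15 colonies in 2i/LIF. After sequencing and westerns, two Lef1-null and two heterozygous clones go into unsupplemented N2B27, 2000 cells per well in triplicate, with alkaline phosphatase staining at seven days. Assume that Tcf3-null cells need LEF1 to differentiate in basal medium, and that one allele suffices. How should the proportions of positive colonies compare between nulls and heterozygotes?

On your assumptions, the nulls should stay alkaline phosphatase-positive while the heterozygotes differentiate. Could editing and cloning produce cells that self-renew for some other reason? A chance transformation would have to affect several independent clones, which is unlikely over a short expansion in 2i/LIF. But your selection plasmid gives them all such a reason. Every clone was selected for CAG-LIF-IRES-puro, and puromycin resistance comes from the same transcript as LIF, so they will all be secreting LIF into your supposedly unsupplemented N2B27.

LIF acts at very low concentrations, and cells within a colony supply it to themselves, so plating 2000 per well won't save you. Losing Tcf3 already does much of what CHIR99021 does, and that combined with LIF is enough to sustain self-renewal even with LEF1 present. I'd remake the clones with transient selection or a plain puromycin cassette.

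With the present clones, expect similarly high proportions of positive colonies in nulls and heterozygotes, with the real requirement for LEF1 masked by their own LIF.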